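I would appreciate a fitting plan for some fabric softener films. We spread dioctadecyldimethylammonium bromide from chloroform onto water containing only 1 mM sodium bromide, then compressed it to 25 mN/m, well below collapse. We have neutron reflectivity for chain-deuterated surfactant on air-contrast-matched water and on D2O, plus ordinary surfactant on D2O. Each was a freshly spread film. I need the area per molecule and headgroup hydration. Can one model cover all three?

Your subphase contains only salt, so this insoluble surfactant, held below collapse, forms a simple monolayer. Fit all three curves with one structure. Sharing becomes doubtful when a polyelectrolyte holds extended structures, such as bilayer patches, beneath the monolayer, because their coverage can change with isotopic composition. Your films have no polymer to build them.

1. Set up two layers, with chains next to the air and hydrated headgroups next to the water. Fix their molecular volumes at accepted values.

2. Obtain each layer's scattering length density from Σφᵢρᵢ, where φᵢ is a component's volume fraction and ρᵢ its scattering length density. Use the actual deuteration level and solvent composition of each sample.

3. Link the thicknesses, volume fractions and roughness across the curves. Keep the roughness consistent with capillary waves at your surface tension, and give each curve its own background.

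4. Require one headgroup for each pair of chains. The quantity φd/V must be equal in both layers, where d is thickness and V is the volume of the headgroup or the chain pair.

5. Refine the curves simultaneously with the instrument's resolution included. Inspect the residuals of each, checking normalisation and solvent composition first if one is systematically off.

6. Calculate the area per molecule from the chain layer as A = V/(φd). The surface excess is Γ = 1/(N_A A), where N_A is Avogadro's number. Check these against the trough area and the air-contrast-matched data at Q = 0.01–0.03 Å⁻¹.

7. Take the water fraction of the headgroup layer as one minus its headgroup fraction. Quote its uncertainty, since hydration is correlated with the thickness of such a thin layer.

Report a single area and a single hydration for this pressure. Giving each contrast its own structure would only weaken the constraints you gained by measuring three.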